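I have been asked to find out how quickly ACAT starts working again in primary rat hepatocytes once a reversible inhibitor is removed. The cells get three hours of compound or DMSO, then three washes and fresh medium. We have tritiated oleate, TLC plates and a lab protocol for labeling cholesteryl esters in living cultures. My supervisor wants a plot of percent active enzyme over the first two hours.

Above all, I must give every sample the same excess of cholesterol, which means assaying solubilized enzyme in mixed micelles. While ACAT is blocked, cholesterol collects around it within minutes. Living hepatocytes would probably esterify that backlog in a burst after washing, so our oleate protocol could show full recovery with much of the enzyme still inhibited. Dividing by total cholesterol would miss such a local change.

I will harvest both groups before washing and at intervals afterward, lysing in buffer containing 2.5% CHAPS and 1 M KCl. Then I will mix 10 µL lysate with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). After five minutes on ice, each tube gets about 10 nmol labeled oleoyl-CoA with albumin for ten minutes at 37°C. I will extract, run TLC and plot blank-corrected ester counts per milligram of protein as a percentage of time-matched DMSO.

Inhibition can survive this preparation, but dilution might weaken our compound's effect. My pilot must therefore show dose-dependent inhibition in lysates from unwashed cells.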